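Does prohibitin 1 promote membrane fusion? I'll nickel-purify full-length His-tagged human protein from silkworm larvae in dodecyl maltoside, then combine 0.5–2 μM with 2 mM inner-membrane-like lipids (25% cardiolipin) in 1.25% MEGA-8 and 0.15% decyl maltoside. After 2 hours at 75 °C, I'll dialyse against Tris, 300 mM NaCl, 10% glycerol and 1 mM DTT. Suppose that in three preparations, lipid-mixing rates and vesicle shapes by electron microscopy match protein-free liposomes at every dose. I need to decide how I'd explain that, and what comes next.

Your protein-to-lipid ratio is 1:4,000 to 1:1,000, or roughly 20–80 copies per 100 nm vesicle with full incorporation. That is a reasonable range for seeing an effect, provided the protein arrives folded.

The two hours at 75 °C make that doubtful. Human proteins commonly unfold at roughly 45–65 °C, and above that transition, unfolding and aggregation often take seconds to minutes. Even a generous ten-minute half-life would leave about 0.02% intact, far below one copy per vesicle. Your fourfold dose range couldn't compensate, and you can't rely on an oligomeric membrane protein refolding during dialysis. The lipids will still form vesicles, so the preparation could look fine.

Detergent carryover is a smaller concern. MEGA-8 dialyses readily, but the maltosides, especially dodecyl maltoside, leave slowly and could alter lipid mixing. Matching results at every protein dose would argue against much effect from the protein stock's detergent.

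I'd explain the null as most likely heat-denatured protein that aggregated or failed to incorporate, leaving essentially plain liposomes. It wouldn't tell you whether prohibitin 1 promotes fusion. Next, heat only the lipids and detergent if needed, cool them, confirm they stay solubilised, and add protein at 4–25 °C before dialysing. Check incorporation by flotation and folding by circular dichroism, with a heated sample alongside, and give the protein-free control matching purification buffer. If folded, incorporated protein still does nothing, you have a meaningful negative for prohibitin 1 alone under these conditions, and adding its partner prohibitin 2 is the next experiment.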